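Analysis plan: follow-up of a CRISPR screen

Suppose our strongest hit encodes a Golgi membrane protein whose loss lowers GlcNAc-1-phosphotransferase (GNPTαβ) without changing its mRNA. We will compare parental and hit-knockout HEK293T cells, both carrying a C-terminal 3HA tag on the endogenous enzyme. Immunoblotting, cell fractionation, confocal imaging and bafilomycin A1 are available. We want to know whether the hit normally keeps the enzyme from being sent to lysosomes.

The primary readout will be the GNPTαβ content of lysosomes isolated without bafilomycin. Prolonged exposure to that drug can partly rescue a poorly retained protein in the Golgi, which could lead us to dismiss a real lysosomal route. The effect is known only from unquantified images of one LYSET-knockout line, and step 4 will check for it in ours.

1. We will blot untreated lysates for HA at long exposures, looking for bands of 15–20 kDa that stand out in the knockout. These are probably digestion products, but they will not tell us where digestion occurs.

2. We will load both genotypes with dextran-coated magnetite for 24 hours, chase for 24 hours and recover lysosomes magnetically. Fractions will be blotted for precursor, mature enzyme and fragments, with a lysosomal marker to compare recovery.

3. Matched cultures will receive E64d, leupeptin and pepstatin A for the 24 hours before isolation or fixation. This arm is essential because lysosomes can digest incoming enzyme until too little remains to detect. The fragment search will stay with the untreated arm.

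4. We will stain untreated, protease-inhibited and bafilomycin-treated cells of both genotypes with Golgi and lysosomal markers. GNPTαβ-knockout cells will define antibody background, which can appear near the Golgi. We will not assume that a brief bafilomycin pulse is safe, since an hour can shift the cycling protein TGN46.

Lysosomal staining under both treatments will count as support for delivery. If protease inhibitors give lysosomal signal while bafilomycin gives Golgi signal, the protease-inhibitor result will take precedence. If neither gives lysosomal signal, the fractions will decide. We will conclude that losing the hit sends the enzyme to lysosomes if knockout fractions contain extra protein or fragments in either arm, and will otherwise report the route as unresolved.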